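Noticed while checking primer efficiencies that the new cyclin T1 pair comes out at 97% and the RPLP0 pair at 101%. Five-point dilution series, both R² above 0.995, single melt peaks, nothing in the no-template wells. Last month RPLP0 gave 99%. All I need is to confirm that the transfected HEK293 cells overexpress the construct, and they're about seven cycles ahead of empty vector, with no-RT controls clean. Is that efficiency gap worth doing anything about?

No, both pairs are comfortably within the usual 90 to 110% range, and a four-point gap is close to ordinary variation between standard curves, as your RPLP0 values of 99% and 101% suggest. Seven cycles corresponds to about 115-fold at 97% efficiency versus 128-fold at 100%, so the conclusion is the same either way.

With the no-RT controls clean, plasmid carryover isn't explaining the signal. Provided RPLP0 is similar between samples, use the ordinary delta-delta Ct calculation, report roughly 100-fold overexpression of the transcript and move on. A cyclin T1 western is only needed if your next experiment depends on the protein level, which may rise much less than the mRNA.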